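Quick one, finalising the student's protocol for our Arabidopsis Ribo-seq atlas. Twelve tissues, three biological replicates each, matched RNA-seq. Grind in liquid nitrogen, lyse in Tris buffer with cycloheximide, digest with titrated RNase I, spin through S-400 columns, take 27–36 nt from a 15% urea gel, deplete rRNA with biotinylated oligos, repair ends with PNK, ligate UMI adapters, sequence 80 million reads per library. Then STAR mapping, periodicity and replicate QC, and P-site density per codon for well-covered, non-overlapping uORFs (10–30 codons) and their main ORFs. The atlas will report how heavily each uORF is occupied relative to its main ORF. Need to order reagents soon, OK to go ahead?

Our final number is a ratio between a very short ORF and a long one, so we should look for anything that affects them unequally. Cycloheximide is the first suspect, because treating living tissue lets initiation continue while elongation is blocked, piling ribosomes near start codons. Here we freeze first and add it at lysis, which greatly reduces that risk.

Next, which ribosomes do we throw away at the gel? Our 27–36 nt slice suits those with an occupied A-site, but an empty A-site lets RNase I trim further, to about 21–25 nt. If those ribosomes were evenly spread, the loss would cancel. However, ribosomes can wait with an empty A-site at start and stop codons, which contribute far more of a short uORF's occupancy than a main ORF's. We would probably report ratios that are too low, and periodicity and replicate checks cannot reveal reads we never collected.

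Labs see different amounts of short footprints, and direct evidence on uORF ratios is lacking, so the effect may be slight here. Still, discarded fragments cannot be recovered later. Let's order the reagents, cut about 20–38 nt instead, and measure our own bias by calculating short, long and combined densities for each region.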